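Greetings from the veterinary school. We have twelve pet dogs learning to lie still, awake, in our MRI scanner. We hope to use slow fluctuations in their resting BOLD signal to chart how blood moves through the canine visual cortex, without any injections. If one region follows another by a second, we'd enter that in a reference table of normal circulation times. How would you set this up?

Train the dogs to watch a screen as well, because resting lags alone can't fill that table. In healthy young humans, stimulating the whole visual cortex at once produces a lag pattern like the resting one. Regional differences in vascular response speed can mimic transit, even after global signal regression. In dogs, assume they contribute by an unknown amount.

The human results differ between labs, so check your own animals, using the human settings as a starting point. Present a wide-field checkerboard reversing at 6 Hz for ten cycles of 6 s on and 24 s off, and time each activated voxel against the region's mean. Detrend the resting scans, filter to 0.01–0.1 Hz and upsample to 0.18 s. Cross-correlate with the gray matter mean over ±5.8 s, retaining peaks above r = 0.3. Center the maps within activated cortex, correlate them and compare magnitudes.

Matching patterns and sizes would make response timing a plausible main explanation. Head the table "resting BOLD lags, possibly hemodynamic," put the task lags alongside, and pursue circulation only where the patterns differ or resting lags are much larger.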